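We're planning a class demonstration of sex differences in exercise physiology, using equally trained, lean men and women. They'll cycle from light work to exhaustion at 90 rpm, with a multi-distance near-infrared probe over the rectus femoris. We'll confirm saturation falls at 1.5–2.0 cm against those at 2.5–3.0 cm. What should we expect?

Your confirmation travels through the same layers as your first measurement, and an artifact survives any repeat that retains its source. Fly geneticists meet this when they swap a driver's activator and insertion site but keep the DNA fragment that disturbs behaviour.

What you retain is thigh fat, usually thicker in women. Its saturation changes less than muscle's, and the slope method doesn't cancel it as it does pigment. Expect the pairs to agree, quite possibly on smaller falls in women, even if the muscles behave identically.

That agreement won't exclude dilution, however lean the volunteers. Measure fat at each probe site and plot falls against thickness, within each sex too. Look for higher total hemoglobin in the longer pair, suggesting layering. If thicker fat accompanies smaller falls, call them probably attenuated and account for thickness before comparing the sexes.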